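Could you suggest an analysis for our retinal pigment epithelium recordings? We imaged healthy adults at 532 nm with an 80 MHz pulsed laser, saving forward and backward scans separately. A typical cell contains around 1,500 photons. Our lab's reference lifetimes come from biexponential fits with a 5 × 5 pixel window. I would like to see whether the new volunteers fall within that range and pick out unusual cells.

Fit once per cell, but rebuild your reference range the same way. Pooled mean lifetimes run longer than kernel values in faint retinal images, so normal volunteers could look abnormal. Better sampling of the slow tail may be responsible, although that is unproven.

1. Segment the mosaic and total the raw decays inside each complete cell, omitting a one-pixel rim.
2. Use maximum likelihood to fit two exponentials wherever the total reaches 300 photons. Report τm = a₁τ₁ + a₂τ₂, with amplitudes normalized to sum to one.
3. Run your 5 × 5 analysis on those same recordings and tabulate the paired differences. Experience elsewhere is mixed, so your offset could differ or be absent.
4. Refit after randomly reducing counts to window levels, and separately with a Bayesian estimator, since either can change the gap.
5. Identify unusual cells by phasor position, because even pooled fit components reproduce poorly. For histogram h(t), calculate g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), using ω = 2π × 80 MHz. Confirm that candidates stand out in both scan directions.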